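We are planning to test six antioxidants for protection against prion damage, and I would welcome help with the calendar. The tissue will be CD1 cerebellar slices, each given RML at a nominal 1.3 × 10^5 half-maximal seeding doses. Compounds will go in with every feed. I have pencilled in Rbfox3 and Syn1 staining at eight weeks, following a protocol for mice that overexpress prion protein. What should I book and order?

Book 24 weeks. At eight weeks your untreated slices will have no detectable loss for an antioxidant to prevent, so even a good compound would look useless. Prion load in CD1 cerebellar slices plateaus near day 77, and Rbfox3 and Syn1 loss only becomes apparent around day 140.

Titrate the inoculum, then run a pilot on two preparations before using the six compounds. Include untreated infected slices, age-matched slices given uninfected homogenate, and infected slices receiving a known anti-prion drug. Stain on days 84, 112, 140 and 168, and measure the positive area for each marker in the granule layer, averaging three fields per slice. Glial stains will not give advance notice, as Iba1 rises later and Gfap does not respond.

Order 72 mL of medium per insert, enough for three 1 mL changes weekly, and prepare backup slices.

Days 140–168 are the first window worth trying, with most replicates at those two harvests and day 168 as primary. Start the antioxidants once the pilot shows both loss and rescue.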